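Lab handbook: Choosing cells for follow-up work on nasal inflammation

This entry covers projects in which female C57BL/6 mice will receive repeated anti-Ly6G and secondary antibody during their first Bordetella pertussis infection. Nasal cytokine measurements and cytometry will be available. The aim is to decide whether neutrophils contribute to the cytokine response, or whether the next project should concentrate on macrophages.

The tissue matters here, because the infected nose holds two neutrophil subsets, and this regimen depletes Siglec-F− cells less consistently than Siglec-F+ cells.

1. Stain Ly6G intracellularly, because injected antibody hides the surface epitope.
2. Count each Siglec-F subset separately, because a total can obscure remaining cells that might affect cytokines.
3. Compare each with time-matched infected controls at every harvest. Outcomes vary from lab to lab, so confirm the pattern here.
4. If either subset persists, keep neutrophils among the follow-up candidates, even when cytokines are unchanged.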